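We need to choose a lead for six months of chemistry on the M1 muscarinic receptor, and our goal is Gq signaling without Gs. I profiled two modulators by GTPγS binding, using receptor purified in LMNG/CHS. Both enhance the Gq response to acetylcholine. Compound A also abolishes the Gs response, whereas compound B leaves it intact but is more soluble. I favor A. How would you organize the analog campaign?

Retest both compounds with the receptor in lipid before committing to A. Its advantage rests on one missing response, and detergent, even LMNG/CHS, can erase a coupling under one ligand condition while sparing the others. More detergent replicates would not expose that.

Put the same preparation into 12% DMPC:CHAPSO (2.8:1) bicelles. Measure Gq and Gs with acetylcholine, each modulator and each pairing, against ligand-free bicelles. Precedent is limited, so either outcome is possible. If Gs returns, reconsider your ranking. If it remains absent there and in cells, build the series around A.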